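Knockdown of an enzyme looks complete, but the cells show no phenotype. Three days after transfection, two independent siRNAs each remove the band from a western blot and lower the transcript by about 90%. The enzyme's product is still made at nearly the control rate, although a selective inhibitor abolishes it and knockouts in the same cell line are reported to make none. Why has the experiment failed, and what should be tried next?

Most likely the knockdown worked, but the remaining enzyme is enough. Many enzymes are present in large excess, so 5 to 10% of the normal amount can sustain nearly normal flux while being invisible on a western. The inhibitor and knockout remove essentially all activity.

- Titrate the inhibitor in control and knockdown cells first. If residual enzyme is responsible, production should still be abolished, usually at a lower dose after knockdown.
- Blot control lysate at 100, 30, 10 and 3% loading to learn how much protein a missing band could conceal.
- Measure production over a short interval, ideally with labelled precursor, or assay lysate with saturating substrate. Substrate can build up in cells and compensate for lost enzyme.

For the phenotype, use the inhibitor at the lowest dose that blocks production, and confirm with a CRISPR knockout, perhaps by requesting the published line. Rescue with wild-type and catalytically dead enzyme would tie the effect to activity. Further siRNA optimisation is unlikely to get you close enough to zero.

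If a verified knockout still makes product in your hands, look for a related enzyme that the inhibitor also hits. If production stops but no phenotype appears, check whether the medium supplies the product, and try dialysed serum if it is a small metabolite.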